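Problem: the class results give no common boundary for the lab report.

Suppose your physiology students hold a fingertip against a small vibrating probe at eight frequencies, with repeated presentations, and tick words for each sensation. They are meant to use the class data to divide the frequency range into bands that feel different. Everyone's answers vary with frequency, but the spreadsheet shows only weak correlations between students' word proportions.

Compare frequencies within each student's answers before comparing students. For every two frequency rows, calculate SQRT(SUMXMY2(row_a, row_b)) on the word proportions. List the 28 distances in the same order for everyone, leaving out self-comparisons, and apply CORREL to each pair of students' lists.

The original calculation overlooks a boundary that one student marks with "flutter" turning to "hum" and another with "throb" turning to "buzz." Centering the word columns cannot bring those changes together. Distances register both.

The improvement is known for nerve stimulation and still needs checking for a mechanical probe. Have students scramble the frequency labels many times and recalculate both kinds of correlation, over the whole range and inside each apparent band.

If neither beats the scrambled values, compare each student's odd and even trials for repeatability. If words do just as well, keep either analysis. If distances beat words and chance overall, have the class draw its boundary at the shared jump, and subdivide the bands only where distances also win inside them.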